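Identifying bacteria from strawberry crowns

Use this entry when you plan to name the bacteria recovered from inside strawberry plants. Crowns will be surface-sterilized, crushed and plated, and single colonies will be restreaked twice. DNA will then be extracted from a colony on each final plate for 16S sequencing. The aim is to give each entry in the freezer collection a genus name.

1. Confirm the source of the DNA, since that decides the protocol. Extracts of plant tissue contain chloroplast and mitochondrial rRNA genes, which bacterial primers also amplify. Such extracts need a sequenced pilot and, if plant reads remain abundant, host-matched blocking oligos. Success with those is uneven across labs and needs an unblocked comparison. Twice-restreaked colonies, however, carry no organelle template, so there is nothing to block.

2. Amplify with ordinary near-full-length primers, such as 27F/1492R. A short region chosen to avoid chloroplasts would sacrifice useful sequence for no benefit.

3. Include a no-template control, because reagents can carry bacterial DNA of their own.

4. Look for a single band of about 1,500 bases and clean up the product, as leftover primers interfere with sequencing.

5. Sanger-sequence from both ends to cover the amplicon. Restreak any isolate with overlapping peaks throughout, since it may be a mixture.

6. Match the assembled sequence to a curated database and record the genus. Use this standard workflow for the whole collection.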